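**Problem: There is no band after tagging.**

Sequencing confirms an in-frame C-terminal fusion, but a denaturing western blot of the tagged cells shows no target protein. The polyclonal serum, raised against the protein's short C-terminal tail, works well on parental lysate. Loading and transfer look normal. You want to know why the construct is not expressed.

It may be expressed. Attaching a tag can eliminate all detectable binding by a tail serum, even with every native residue retained, possibly because the antibodies need the free terminus. Boiling cannot restore that.

Probe replicate blots of parental and tagged lysates with the serum and an antibody directed away from the tagged end. For degron fusions, include stabilising conditions. Look for a band at the native apparent mass plus the tag mass. If only the second antibody reveals it, use that antibody for all fusion measurements. If neither does, expression remains unconfirmed.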